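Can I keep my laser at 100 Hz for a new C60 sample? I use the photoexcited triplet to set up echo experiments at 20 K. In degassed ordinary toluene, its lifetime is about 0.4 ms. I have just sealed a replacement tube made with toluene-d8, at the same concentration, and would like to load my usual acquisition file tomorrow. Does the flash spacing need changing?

Best answer: Keep 100 Hz. Solvent deuteration can appreciably lengthen a triplet's life, even for a hydrogen-free molecule, when total decay is only a few per second. Losing a matrix contribution of around 1 s⁻¹ then matters. Your 0.4 ms lifetime corresponds to 2,500 s⁻¹, so the same loss would change it by less than 0.1%. Apply the usual limit, f ≤ 1/[τ ln(1/r)], with your existing lifetime. For a surviving fraction r of 0.01, that allows about 540 Hz, leaving you plenty of room.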